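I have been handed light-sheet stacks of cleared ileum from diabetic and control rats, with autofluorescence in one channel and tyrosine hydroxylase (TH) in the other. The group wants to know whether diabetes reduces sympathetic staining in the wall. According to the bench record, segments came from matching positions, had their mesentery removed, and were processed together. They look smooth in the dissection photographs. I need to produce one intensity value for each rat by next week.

My first thought is to outline the middle of each segment on autofluorescence. But a smooth appearance does not tell me that the wall is complete. Outer muscle can peel away with the myenteric plexus, and the exposed submucosa looks nearly normal even in micrographs. If diabetic tissue peels more easily, I could mistake handling damage for neuropathy.

Drawing with TH hidden could also leave mesenteric axon bundles inside my outline. They can cling to the wall after the mesentery is gone, and they are bright enough to inflate the mean.

I will have the files coded and then work in this order.

1. I will build 3D surfaces of each whole segment from both channels in Imaris.
2. I will turn each model through every side, looking for steps where muscle ends and submucosa shows.
3. With TH on, I will confirm both myenteric and submucosal plexuses, checking doubtful spots in slices. Dim staining within intact layers stays, because it could be the disease effect.
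4. I will keep only complete wall and reject any segment without it.
5. I will remove incoming bundles by following their course from outside. A brightness threshold might erase plexus too.
6. I will exclude lumen and mucosa, where contents and dopaminergic cells can contribute signal.
7. I will mask the original TH channel and divide summed intensity by the retained volume.

Then I will recheck the masks in 3D, unblind, compare excluded fractions between groups, and see whether slightly different cuts alter the answer.

These exclusions rest on anatomy and limited examples in newborn mice, and neither bias has been quantified. I should therefore measure my rats with and without trimming. Before anyone writes that fibers were lost, I also need fiber length in the same region, since surviving axons may simply contain less TH.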